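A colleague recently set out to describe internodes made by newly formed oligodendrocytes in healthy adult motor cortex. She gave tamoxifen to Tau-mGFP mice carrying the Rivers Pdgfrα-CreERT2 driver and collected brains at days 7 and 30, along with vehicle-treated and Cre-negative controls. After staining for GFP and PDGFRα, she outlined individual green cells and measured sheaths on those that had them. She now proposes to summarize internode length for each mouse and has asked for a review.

Her approach is sound, and she should continue. The thing to check in a Tau-mGFP experiment is which Pdgfrα driver was used, because the two names are so alike. The efficient Kang Pdgfrα-CreER line, though specific with Rosa26-YFP, can give such extensive GFP with Tau-mGFP that single progenitors and new oligodendrocytes cannot be picked out. Reducing tamoxifen is unlikely to rescue that cross. The caution rests on limited evidence and applies to that particular pairing.

These animals carry the Rivers line, which is the appropriate driver for this reporter, and she could outline cells one by one. There is no reason to rebreed. Green cells that stain for PDGFRα are expected, because this cross labels a portion of the progenitors as well as their progeny.

She has also deleted no gene, so there is no diluted knockout phenotype to confirm with a stronger driver and EdU. She can take the PDGFRα-negative, internode-bearing cells as her myelinating population, calculate mean internode length per mouse, and report the variation between animals.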